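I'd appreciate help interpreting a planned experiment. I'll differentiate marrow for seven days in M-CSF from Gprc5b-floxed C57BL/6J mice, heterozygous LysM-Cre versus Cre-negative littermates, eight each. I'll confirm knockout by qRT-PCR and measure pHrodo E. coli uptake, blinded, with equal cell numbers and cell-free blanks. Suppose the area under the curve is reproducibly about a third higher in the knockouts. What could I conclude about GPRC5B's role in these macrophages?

What I'd actually be measuring is a dye that brightens in acid, so the signal depends on both the number of particles inside cells and the acidity of their compartments. Particles stuck to the surface stay dim in neutral medium, and the blanks account for that background. If GPRC5B had no effect on this process, I'd expect equal numbers of littermate cells to give overlapping curves, unless something else differed between the genotypes.

The obvious other difference is LysM-Cre, which only the knockouts carry. It expresses a recombinase and disrupts one copy of Lyz2. Could that alone raise the signal by a third? One functional lysozyme copy remains, and lysozyme drives neither engulfment nor proton pumping. The particles are already dead, so differences in killing don't enter into it. Heterozygous LysM-Cre is generally well tolerated by macrophages, and Cre toxicity would more plausibly impair them than improve uptake this much. Cre-positive mice without floxed alleles would formally test this, but I consider it an unlikely explanation.

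I also wonder whether the knockouts could swallow the same number of particles and simply acidify them more. Macrophage phagosomes normally acidify within tens of minutes, so over a typical time course, continuing particle accumulation should account for much of the curve. A gain of a third from pH alone would need a substantial, sustained shift. That is possible but less likely than increased uptake, and it would still be an effect of losing GPRC5B. Counting internalized particles with a pH-insensitive label would separate the two if that distinction matters to you.

With knockout confirmed, I'd conclude that GPRC5B normally restrains phagocytosis of E. coli particles in these M-CSF-derived macrophages, with its loss increasing the signal from acidified particles by about a third. The experiment wouldn't identify the signalling mechanism, separate an immediate role from one during differentiation, or demonstrate better bacterial killing.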